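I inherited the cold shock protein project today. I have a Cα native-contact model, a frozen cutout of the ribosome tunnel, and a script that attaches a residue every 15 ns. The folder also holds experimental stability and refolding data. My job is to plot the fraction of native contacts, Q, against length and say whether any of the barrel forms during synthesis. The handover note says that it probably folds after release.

My first thought is that 15 ns is harmless, because a protein that folds afterward has nothing to miss. But that only accounts for folding. The chain also has to slide down the tunnel as I feed it. If I feed it faster than it moves, beads could jam together and make contacts that I would mistake for an early barrel.

I need the energy right first, so I will calibrate it against the experimental folding free energy. Turning it up for speed could leave half-folded chains stuck inside.

Next I need a defensible first interval. I will take the real time per residue times simulated refolding time divided by experimental refolding time. Assuming 70 ms per residue and a 100,000-fold acceleration, that is 700 ns, well above the script's value. I will also release some chains and clock their exit. If that takes far longer than 15 ns, I have another warning, though only a rough one.

Most of my effort belongs in the direct check. I will run 40 independent trajectories at my chosen interval and 40 at ten times that, then overlay mean Q at each length with standard errors across runs. I can step downward while the curves agree, and I will keep the shortest interval that matches its slower partner. Nobody should speed up the script later without redoing this.

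If the quicker curve sits higher, I will slow down. Crowding is only an inference from sparse evidence, so I will test it. Are more beads inside the tunnel at the same length? Do the surplus contacts go when I halt growth? Is the surplus absent when I delete the ribosome?

A low curve needs checking too. I will force partial folding in the tunnel with stronger contacts and then reset the energy. If the structure melts quickly, I can attribute low Q to instability instead of a shortage of time.

Whatever interval I settle on may not carry over to another friction or tunnel.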